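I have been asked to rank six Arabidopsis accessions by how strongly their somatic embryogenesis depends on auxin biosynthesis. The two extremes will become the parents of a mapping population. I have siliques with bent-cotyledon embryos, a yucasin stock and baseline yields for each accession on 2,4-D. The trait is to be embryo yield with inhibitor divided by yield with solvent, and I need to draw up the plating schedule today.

Ordinarily I would dissect straight onto the treatment plates, but immediate yucasin exposure can kill all the explants. Every ratio could then be zero despite healthy controls. If deaths were uneven, I might choose parents for their survival and map the wrong trait.

I will therefore give every embryo one day on solid B5 with 2% sucrose and 4.5 µM 2,4-D, without inhibitor. Then I will move them all to the same medium with 50, 100 or 150 µM yucasin, or matched 0.1% DMSO. On day 14 they go to half-strength MS with 1% sucrose and no 2,4-D, and on day 21 I count.

Survival and growth get their own columns throughout. I will rank accessions only at a dose that reduces yield while all six stay alive, and any zero without confirmed survival stays out of the ranking.

The warning about deaths comes from a single laboratory, and I cannot assume that one day protects every accession. A small pilot of immediate and delayed exposure will tell me before we commit to crosses.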